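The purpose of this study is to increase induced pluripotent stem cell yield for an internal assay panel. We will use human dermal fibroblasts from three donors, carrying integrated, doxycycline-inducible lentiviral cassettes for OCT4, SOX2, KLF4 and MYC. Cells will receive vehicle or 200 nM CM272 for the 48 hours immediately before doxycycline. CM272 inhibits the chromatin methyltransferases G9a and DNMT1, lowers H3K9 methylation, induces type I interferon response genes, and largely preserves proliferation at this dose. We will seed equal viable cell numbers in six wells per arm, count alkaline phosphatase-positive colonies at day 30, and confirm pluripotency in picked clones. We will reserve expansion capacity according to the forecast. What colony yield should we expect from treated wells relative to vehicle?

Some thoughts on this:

An alkaline phosphatase-positive colony at day 30 requires a fibroblast to survive, express the four factors and reopen its pluripotency genes. Your forecast depends mostly on whether a treatment that ends at induction can still help with that last step.

It plausibly can. H3K9 methylation and DNA methylation both help maintain fibroblast identity, and H3K9-methylated chromatin restricts binding by OCT4, SOX2 and KLF4. The drug's effect should outlast its removal because marks take time to rebuild, whereas doxycycline induces the factors within about a day. They should therefore arrive while the chromatin is still more accessible. With only a division or two during treatment, passive loss of DNA methylation will be limited, which favours a moderate gain.

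The interferon response could oppose this if you were delivering virus or RNA at that moment, because antiviral defences impede entry and destroy foreign transcripts. Your cassettes are already integrated, however, and produce ordinary nuclear transcripts, so the most vulnerable step is over. Interferon can also slow division, but proliferation is largely preserved at this dose, and equal viable seeding compensates for losses during pretreatment. I see little reason for it to reverse the benefit.

Alkaline phosphatase also stains partly reprogrammed colonies, so the count could overstate usable yield. That applies to both arms, and your confirmation of picked clones addresses whether the colonies give pluripotent lines. Donors will probably differ considerably in baseline efficiency, but comparing each with its own vehicle wells removes much of that variation from the ratio.

Expect more colonies from treated wells, with roughly twice the vehicle yield as a planning figure and about one and a half to three times as a plausible range. I am fairly confident of the direction and less sure of the size, which is a judgement that mechanism alone cannot fix. Go ahead as planned and reserve expansion capacity on that basis.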